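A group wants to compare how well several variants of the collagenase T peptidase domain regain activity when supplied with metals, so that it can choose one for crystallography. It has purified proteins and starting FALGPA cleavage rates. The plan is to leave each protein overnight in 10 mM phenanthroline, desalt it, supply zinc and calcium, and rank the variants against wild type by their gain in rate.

Let b be the fraction still active after chelation and q the share of the remainder that can reload. Restored activity is b + q(1 − b), so the gain is q(1 − b).

After phenanthroline, even wild type has q near zero with either metal or both, so the ranking could reflect noise. Use 10 mM EDTA overnight instead, desalt, and add 10 µM ZnCl₂ plus 10 mM CaCl₂. Because b stays substantial, expect only a few-fold rise. Experience elsewhere is mixed, so verify wild-type recovery against a metal-supplemented mock before ranking.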